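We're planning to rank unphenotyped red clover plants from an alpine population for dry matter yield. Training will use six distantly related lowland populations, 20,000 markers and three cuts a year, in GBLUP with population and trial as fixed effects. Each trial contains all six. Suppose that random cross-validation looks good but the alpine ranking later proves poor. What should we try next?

Best answer: You would be asking a model to predict outside its training groups after telling it to disregard how those groups differ. An adjustment like that removes useful signal along with nuisance, which matters most when the new group contributes no observations of its own.

Yield differences among your lowland populations may carry information about alleles segregating in the alpine one. Losing it is probably why a population factor can reduce within-population accuracy in grass. Random folds mask the damage because no population is ever new to them. You might blame marker density and pay for needless genotyping. For clover this is only a suspicion, and results across laboratories are mixed.

I'd test it with the existing data first. Keep the adjustment for trial, then fit the adjusted yields with an intercept as the only fixed effect and a relationship matrix that includes the alpine plants. Run this and your original model six times, excluding a different lowland population each time, and correlate predictions with yields within the excluded one. If the factor is responsible, the simpler model should generally do better. Use it by default unless an alternative gains consistently, and inspect the worst case, especially if you try fixed principal components, which occasionally fail badly.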